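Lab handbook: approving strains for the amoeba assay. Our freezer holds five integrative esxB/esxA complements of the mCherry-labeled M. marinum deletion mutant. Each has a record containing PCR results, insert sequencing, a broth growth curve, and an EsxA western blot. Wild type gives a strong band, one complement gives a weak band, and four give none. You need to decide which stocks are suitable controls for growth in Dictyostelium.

The usual shortcut is to keep only clones with convincing bands, but this can discard working controls. Amounts of EsxA below detection appear sufficient for roughly wild-type growth.

1. Exclude only clones with incorrect integration, insert mutations, an intact native locus, or poor broth growth, because these faults undermine the comparison.

2. Preselect two or three remaining clones regardless of band strength, and report them all to avoid bias. Provisionally expect good rescue even from those with blank lanes.

3. Test them beside wild type and the mutant, because evidence for that expectation is limited. Match starting loads and record mCherry for about 72 hours at 25°C in at least three independent experiments.

4. Calculate (complement − mutant)/(wild type − mutant) from fold changes at a preset time. Approve clones reproducibly near one, which represents full rescue.

5. If rescue fails, check the lipid PDIM by thin-layer chromatography, since its loss also impairs growth.

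6. Record expression separately, because restored growth does not establish normal secretion.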